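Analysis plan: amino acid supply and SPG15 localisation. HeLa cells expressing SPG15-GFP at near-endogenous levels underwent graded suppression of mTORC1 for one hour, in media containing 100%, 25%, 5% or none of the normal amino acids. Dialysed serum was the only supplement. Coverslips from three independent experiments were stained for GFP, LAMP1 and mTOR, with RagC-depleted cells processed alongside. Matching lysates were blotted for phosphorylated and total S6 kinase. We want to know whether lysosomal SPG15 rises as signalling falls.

Kinase activity becomes a misleading guide to recruitment when a drug leaves inactive mTORC1 on lysosomes. Within an hour, Torin1 or rapamycin pushes SPG15 below its fed level, opposite to starvation, possibly because the trapped kinase excludes other Rag partners. Every condition here lowers signalling by withdrawing amino acids, which releases mTORC1. Activity and lysosomal residence should fall together, so we will analyse an ordinary dose series and expect SPG15 recruitment to increase.

1. Code the images to conceal their conditions. Outline cells without reference to their SPG15 puncta, and exclude only those that are dividing, damaged or cut off by the image edge.

2. Use the RagC-depleted cells to establish the assay's floor. Choose one spot threshold for the antibody-amplified GFP signal and apply it across conditions.

3. Count SPG15 puncta overlapping LAMP1 in each cell, keeping counts of zero. Do not substitute overall brightness, since cytosolic protein can make a cell look brighter.

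4. Within each experiment, calculate relative recruitment as the mean count at each amino acid level divided by the mean count at 100%. Report raw counts too, because a dim baseline can make ratios unstable.

5. Confirm that withdrawal worked. The ratio of phosphorylated to total S6 kinase should decline, and mTOR staining should disperse.

6. Test for a trend in mean counts across the ordered amino acid levels, with experiment as a blocking factor. Treat experiments as the replicates, and show each one alongside the estimate and its confidence interval.

7. Plot relative recruitment against S6 kinase phosphorylation.

If counts climb as phosphorylation drops, we will conclude that amino acid withdrawal recruits SPG15 while suppressing mTORC1. That conclusion needs no additional control for trapping.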